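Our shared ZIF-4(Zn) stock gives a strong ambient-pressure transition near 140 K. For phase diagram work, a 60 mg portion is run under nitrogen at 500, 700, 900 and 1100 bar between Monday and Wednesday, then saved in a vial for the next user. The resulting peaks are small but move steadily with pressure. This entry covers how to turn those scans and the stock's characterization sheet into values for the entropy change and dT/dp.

Most people would first divide the heats by 60 mg and draw a line back to the stock's transition. That joins two different materials. Within hours, and well below published collapse thresholds, nitrogen can raise the ambient transition by tens of kelvin and inactivate about half the powder. The signal per total mass may drop roughly tenfold.

1. Label the vial as a new sample and rescan it at ambient pressure. Continue well above 200 K, because a weak, shifted peak is easy to miss.

2. Obtain quantitative diffraction above and below the new transition. Some powder becomes a dense, inactive polymorph that pumping is unlikely to restore, and other crystals stop switching, probably because they retain gas.

3. Work out f = 1 − w(dense) − w(untransformed), expressing each w against total mass. Quote ΔS(total), which predicts calorimeter signals, alongside ΔS(active) = ΔS(total)/f. Call the latter a lower bound if any inactive material goes uncounted.

4. Check the stock's particle size and untransformed fraction, because coarse crystals may never have switched. This separates original inactivity from new losses.

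5. Hold fresh portions at working pressure for increasing times, such as 6, 12, 24 and 48 hours, and remeasure each at ambient pressure. Expect a plateau after about a day, which means Monday's scans may describe a sample still changing.

6. Present the pressure series with the recovered powder's ambient result, but fit only the pressurized points. Some gas probably leaves during decompression.

7. Test the slope against Δv/ΔS(active), with Δv the specific volume change, and test the isobaric heats against isothermal pressure sweeps. Shrinking heat with little change in slope points to more inactive mass.

8. Remeasure before reuse, since deterioration can continue. For empty-framework properties, start with fresh stock in silicone oil.

Gas retention is inferred and reactivation is untested, so verify any attempted regeneration by repeating steps 1 and 2.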